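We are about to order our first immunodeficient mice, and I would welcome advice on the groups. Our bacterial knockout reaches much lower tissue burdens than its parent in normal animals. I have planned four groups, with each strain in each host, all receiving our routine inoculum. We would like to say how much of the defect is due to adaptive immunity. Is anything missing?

You need more than one dose. An immunodeficient mouse may let a feeble colonizer reach parental levels from your routine inoculum, making immunity seem to explain everything. Tenfold fewer organisms can expose a large defect. This has not been widely tested, so begin with a small pilot of both strains in the immunodeficient host at the routine dose and a tenth of it.

Select a dose that separates the strains while giving consistent parental infection well above your detection limit. If there is none, report the range you tried. Otherwise, confirm in new animals, around ten per group, with a complemented knockout included.

Keep your idea of matching the hosts, and apply it at each dose. Within each host, calculate mean log10 parent burden minus mean log10 knockout burden. Then test the strain-by-host interaction, which asks whether those gaps differ. Gaps obtained at different doses cannot measure immunity's contribution, and an undetectable knockout makes a gap a lower bound. Present the answer dose by dose, including any where the strains match.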